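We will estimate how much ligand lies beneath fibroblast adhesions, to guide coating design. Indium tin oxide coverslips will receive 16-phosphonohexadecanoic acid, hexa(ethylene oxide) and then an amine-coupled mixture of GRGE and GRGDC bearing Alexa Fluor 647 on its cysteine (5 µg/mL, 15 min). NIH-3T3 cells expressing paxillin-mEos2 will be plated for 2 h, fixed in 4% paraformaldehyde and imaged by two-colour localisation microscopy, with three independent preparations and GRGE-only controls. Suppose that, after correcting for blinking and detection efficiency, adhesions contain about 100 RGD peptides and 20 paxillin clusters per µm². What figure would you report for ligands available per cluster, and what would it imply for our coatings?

Both densities refer to the same adhesion area and are already corrected for blinking and missed molecules, so they can be divided directly: 100 peptides over 20 clusters gives five.

Alexa Fluor 647 is larger than the peptide carrying it, which raises the question of whether it hinders integrin binding. To undermine this estimate, it would have to leave the counted peptides largely unusable, with cells adhering to something else. However, the dye sits on a cysteine outside the RGD motif, a position that generally tolerates attachments, and the GRGE-only controls test for adhesion independent of RGD. There is also no separate unlabelled RGD population for cells to prefer. A modest loss of affinity would leave the count valid and make this density a slightly conservative guide.

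I would report an average of about five RGD peptides available per paxillin cluster. For coatings, roughly 100 peptides per µm², equivalent to one per 100 × 100 nm square, is enough to support NIH-3T3 adhesions at 2 h and is a sensible working target.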